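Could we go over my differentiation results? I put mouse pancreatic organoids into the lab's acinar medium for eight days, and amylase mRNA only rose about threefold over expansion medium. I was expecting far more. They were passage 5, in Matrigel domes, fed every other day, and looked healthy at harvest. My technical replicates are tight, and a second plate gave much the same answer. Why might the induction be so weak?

Most likely, your cultures are largely ductal by passage 5, since expansion favors cells that make acini poorly. In order, I'd consider:

1. Few cells can respond. Compare passage 1 or 2, ideally from isolated acini.
2. Expansion signals persist. Wash well, replate in growth factor reduced Matrigel, and test withdrawing any EGF and adding 10 µM DAPT, since EGF and Notch sustain ductal identity.
3. Maturation is incomplete. Amylase rises late, so also sample day 12. If your medium contains dexamethasone or picropodophyllin, try withdrawing them at day 4, since they start redifferentiation in acinar-derived organoids but can blunt that rise. If it has neither, test them at 10 µM and 0.2 µM respectively for the first four days.

Start by running Ptf1a, Cpa1, Krt19 and Mki67 on your existing cDNA, alongside adult pancreas. Persistent Mki67 suggests continued expansion, while rising Ptf1a and Cpa1 favor incomplete maturation. Then stain for amylase to distinguish rare responders from uniformly weak induction. If early passages also fail, replace the medium stocks.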